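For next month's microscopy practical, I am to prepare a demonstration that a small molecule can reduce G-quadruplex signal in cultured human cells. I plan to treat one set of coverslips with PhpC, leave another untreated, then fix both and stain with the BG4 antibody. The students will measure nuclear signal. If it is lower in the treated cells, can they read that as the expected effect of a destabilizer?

I remember that PhpC pushes counts upward in one setting: pre-extracted, fixed HeLa cells stained with azMultiTASQ, where it produces many more cytoplasmic foci on its own. My slides will be stained with BG4, though, and with that antibody PhpC lowers G-quadruplex signal. The ordinary expectation therefore fits this practical, and the students can take a decrease at face value. I'll prepare the two sets as planned, have the class compare treated with untreated nuclei, and give a lower signal after PhpC as the expected result in the answer key.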